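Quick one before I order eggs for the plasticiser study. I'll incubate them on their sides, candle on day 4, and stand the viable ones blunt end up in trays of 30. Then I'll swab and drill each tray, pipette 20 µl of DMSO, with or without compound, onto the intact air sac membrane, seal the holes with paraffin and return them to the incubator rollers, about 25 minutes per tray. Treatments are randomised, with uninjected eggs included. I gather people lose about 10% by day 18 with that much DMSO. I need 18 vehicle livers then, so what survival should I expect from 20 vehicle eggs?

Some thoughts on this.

At 10% mortality you would expect 18 survivors, but you would get at least 18 only about two times in three. So twenty is already tight, even if that figure transfers to your procedure.

Would it? Candling removes infertile eggs and the earliest deaths, which helps. Twenty-five minutes of cooling is usually tolerated, and swabbing and sealing should keep infection and drying minor. That leaves where the DMSO actually goes.

At day 4 the yolk can still rotate, and the embryo rides on its uppermost surface. When you stand the eggs blunt end up, it should float round to lie just beneath the air cell, with plenty of time to do so while you swab and drill. You then put neat DMSO on the membrane directly above it. DMSO crosses that membrane readily, so the embryo and its exposed vessels could receive a concentrated dose before the albumen dilutes it. The eggs stay upright while you finish the tray, so the rollers would move the embryo away too late. A 10% loss obtained with another injection age or orientation could badly understate this. Randomisation and uninjected controls would reveal the damage without preventing it.

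I therefore expect a substantial risk of survival well below 18, with most extra deaths in the first day or two. Ten or fewer would not surprise me, though I'm much surer of the direction than the number.

I'd keep the eggs horizontal through candling and dosing, so the embryo stays away from the air cell, and apply the dose to the membrane from the blunt end. Pilot that with vehicle and uninjected eggs before placing the main order. If survival to day 18 is near 90%, allocate about 24 viable eggs to vehicle, ordering extra to cover candling losses.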